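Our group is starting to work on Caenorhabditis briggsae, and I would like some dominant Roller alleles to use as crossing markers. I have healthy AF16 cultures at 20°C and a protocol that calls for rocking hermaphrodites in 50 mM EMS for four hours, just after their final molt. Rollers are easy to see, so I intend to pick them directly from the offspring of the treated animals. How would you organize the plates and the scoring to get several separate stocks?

Change the age of the parents first, and treat them at about L2. A guanine ethylated by EMS does not always mispair at the next replication. If you expose adults, the mutation may appear only after the F1 embryo has begun dividing. That animal could roll because its skin is mutant, yet have no mutant germ cells. In a young larva, the germline has many divisions ahead in which to fix the change.

This advice rests on limited C. elegans evidence, with mosaicism inferred, so use step 6 to check it in your species.

1. Bleach a culture and let the eggs hatch overnight in buffer. Starting from arrested L1s keeps older animals out.
2. Feed a pilot batch and note when pumping and movement pause for the first molt. C. elegans is L2 roughly 16–24 hours after feeding at 20°C, but establish your own timing.
3. Feed the main batch and treat it after that molt, with your usual EMS precautions. The larvae should be about a third of adult length, with no vulval crescent. Anything from L1 to L3 is reasonable. Avoid adults, even those without eggs.
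4. Spread the washed parents across many plates and look for Rollers throughout the laying period. Single several from each positive plate to allow for sterility.
5. Score every candidate's brood. Expect about three-quarters Rollers from a heterozygote if homozygotes also roll. An entirely rolling brood can come from a homozygote, while a brood without Rollers suggests a mosaic mother.
6. Divide the number of candidates with rolling progeny by the number that were fertile. Move treatment earlier if this is low. Judge any stages you try by independent heritable lines per treated parent.

You may get somewhat smaller broods, but large families of identical mutants should be uncommon because fixation is delayed. Keep one stock per original plate to ensure that your alleles arose separately.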